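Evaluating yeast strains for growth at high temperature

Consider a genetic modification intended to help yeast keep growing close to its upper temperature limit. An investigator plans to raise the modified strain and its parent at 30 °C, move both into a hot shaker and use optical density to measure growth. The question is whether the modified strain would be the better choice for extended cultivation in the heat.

Sustained growth is assessed by serial passage, because a next-day comparison can overlook a real advantage. The replacement of native ERG1 with Kluyveromyces marxianus ERG1 illustrates the danger. In CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, it yields no detectable gain in 24-hour density during the first two daily passages. The engineered strain moves ahead in the third and remains ahead through the seventh. The reason for this timing is unresolved.

First choose a temperature that hinders the parent without stopping its growth. At a lethal 42 °C, even the ERG1 replacement offers no detectable help. Preculture five single colonies per strain at 30 °C, inoculate each into 20 mL of medium at OD600 0.1, and shake at 200 rpm within 0.5 °C of the target. Every 24 hours, record OD600 and use that culture to start a fresh one at 0.1. Compare strains passage by passage with a two-sided Welch's t-test.

Other modifications or conditions may bring a different delay or none, so the third passage is no general deadline. Run about seven passages, confirm that growth has stabilised, and only then accept or reject the modification.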